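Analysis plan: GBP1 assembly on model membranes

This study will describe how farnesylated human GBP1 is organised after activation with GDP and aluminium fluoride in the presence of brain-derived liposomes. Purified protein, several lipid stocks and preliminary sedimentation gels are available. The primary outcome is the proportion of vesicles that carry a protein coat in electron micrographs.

Lipid composition will be the primary factor, because an anionic surface does not guarantee recruitment. We expect mainly free polymers with Folch fraction I, even when supplemented with 10% phosphatidylserine or PI(4,5)P2. We expect binding with brain polar lipid extract, our positive control, and with Folch plus 25% cholesterol. Since support is thin and findings differ between laboratories, we will verify each batch and never pool extracts.

Reactions will contain 10 µM protein, 0.5 mg/ml liposomes, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in magnesium-containing buffer. After 10–15 minutes at room temperature, they will be diluted tenfold and stained.

Vesicles will score as coated when a fringe roughly 28 nm deep follows their outline. Discs near 59 nm and striped stacks will be tallied separately, using a lipid-free reaction for reference.

A condition will be accepted as coat-forming only if activation also raises FRET from Alexa Fluor 488 on GBP1 to membrane rhodamine-PE, calculated as I590/(I590 + I520) after correction for direct acceptor excitation. Sedimentation will not count, since unbound polymers also pellet.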